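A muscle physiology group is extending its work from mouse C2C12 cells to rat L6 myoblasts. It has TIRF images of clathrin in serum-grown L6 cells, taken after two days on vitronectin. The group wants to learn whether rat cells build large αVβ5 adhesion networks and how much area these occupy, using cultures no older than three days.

Measured area depends on what has formed and what the stain reveals. In C2C12 cells, large networks take roughly ten days on vitronectin but one to three on fibrillar collagen I, so a three-day limit points to collagen. Clathrin occupies only a minority of each network, so clathrin area equals network area multiplied by a small, variable fraction. Therefore, measure interconnected regions containing both αV and stonin1, and quantify plaques separately. The timing rests on representative mouse images, so compare both coatings in L6 cells at 24, 48 and 72 hours.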